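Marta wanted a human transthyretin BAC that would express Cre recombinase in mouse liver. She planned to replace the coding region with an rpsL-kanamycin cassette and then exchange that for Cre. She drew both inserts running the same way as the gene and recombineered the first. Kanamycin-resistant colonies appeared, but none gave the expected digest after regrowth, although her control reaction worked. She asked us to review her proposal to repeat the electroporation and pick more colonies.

The colonies recovered from recombineering reflect what E. coli can maintain, and an intermediate BAC's stability can depend on which way its cassette points. This is so even though the cassette carries its own promoter and will be discarded. At human transthyretin, the gene's direction fails to give stable intermediates and the reverse works. Using Cre as the final insert leaves that first step unchanged, so further picking may yield nothing.

Marta should reverse the cassette. Her forward primer should be the 50 sense-strand bases preceding the start codon, followed by the reverse complement of the cassette's last 24 bases, at the kanamycin end. Her reverse primer should be the reverse complement of the 50 bases following the stop codon, followed by the cassette's first 24 bases.

She should check both junctions, retransform a fresh streptomycin-resistant host, and confirm the digest and streptomycin sensitivity after regrowth. Cre must still follow the gene's direction. The mechanism is unknown and the evidence covers one locus, so for other genes she should build both orientations.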